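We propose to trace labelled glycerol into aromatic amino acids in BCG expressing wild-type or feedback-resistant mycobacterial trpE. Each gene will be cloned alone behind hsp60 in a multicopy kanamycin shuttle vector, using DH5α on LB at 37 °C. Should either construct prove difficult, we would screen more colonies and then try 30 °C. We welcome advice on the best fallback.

These fallbacks assume that the cloning host can live with the finished plasmid. Yet one construct encodes a biosynthetic enzyme with no off switch, at the level of either expression or activity. Runaway synthesis can starve neighbouring pathways or accumulate a harmful product, leaving no correct colonies to find.

In this proposal, hsp60 would drive the resistant TrpE in DH5α, at the possible expense of its chorismate supply. You risk a labelling experiment with a control and no test strain.

Please distinguish two outcomes. If the wild type also fails, troubleshoot the ligation and cells. If only the variant fails, that fits a known, though thinly documented, behaviour of feedback-resistant trpE under hsp60. It probably reflects toxicity, which neither LB nor cloning the subunit alone can be assumed to prevent. More screening is unlikely to help, and cooler growth is unproven.

The fallback should be direct electroporation of the desalted ligation into BCG. Prepare those cells in advance and keep most of the variant ligation for them. Plate the full recovery on 25 µg/mL kanamycin, budget three weeks, and confirm the construct in BCG by junction PCR and by sequencing amplicons spanning promoter and insert.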